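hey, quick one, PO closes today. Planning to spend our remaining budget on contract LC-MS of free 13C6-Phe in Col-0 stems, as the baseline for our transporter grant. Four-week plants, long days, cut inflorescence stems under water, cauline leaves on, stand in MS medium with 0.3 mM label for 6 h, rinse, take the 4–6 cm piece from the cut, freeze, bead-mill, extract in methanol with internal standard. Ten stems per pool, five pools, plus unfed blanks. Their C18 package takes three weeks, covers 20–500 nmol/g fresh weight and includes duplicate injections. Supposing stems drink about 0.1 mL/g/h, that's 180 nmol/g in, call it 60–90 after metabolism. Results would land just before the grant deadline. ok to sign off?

The purchase depends on whether free labelled phenylalanine in the sampled segment will exceed 20 nmol/g. Several handling steps pose little threat. Cutting under water limits embolism, rinsing removes surface label, and freezing followed by methanol extraction should stop metabolism and recover the amino acid. Salts from the medium could suppress ionization, but phenylalanine is usually retained adequately on C18, and a suitable internal standard compensates.

The cauline leaves do more than keep the stem drinking. They also draw the xylem stream, and its label, past the sampled piece. The arithmetic giving 180 nmol/g is correct, but it describes delivery to the whole cutting at an assumed uptake rate. It does not establish how much stays between four and six centimetres from the cut.

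Metabolism is the larger concern. These stems are lignifying, and phenylalanine ammonia-lyase continually drains a small free pool into wall material that this assay will not measure. With label arriving at 30 nmol/g/h, retaining 60–90 requires each molecule to remain free for roughly two to four hours. If the lifetime is instead ten to thirty minutes, as a rough but plausible estimate, the labelled pool levels off at only 5–15 nmol/g. Feeding for six hours would then mostly label lignin. Vacuolar storage could raise the figure, but cannot be assumed, and solution inside the vessels adds only about 3 nmol/g for each percent of tissue volume they occupy.

Pooling and duplicate injections cannot rescue concentrations below the validated range. With the budget spent and results arriving just before the deadline, there would also be no opportunity to repeat the work.

The order should not be signed as written, because there is a substantial, though not certain, risk of an unquantifiable baseline. Amend it today so that the full batch is conditional on a rapid test of one fed pool, calibrated down to roughly 1 nmol/g. That measurement should set the contracted range before the remaining money is committed.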